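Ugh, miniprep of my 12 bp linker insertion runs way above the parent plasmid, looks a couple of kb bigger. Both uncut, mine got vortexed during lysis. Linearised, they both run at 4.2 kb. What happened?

You most likely have a plasmid dimer or a nicked prep, rather than extra inserted DNA. A supercoiled 4.2 kb plasmid usually runs near 3 kb on a linear ladder, and both a supercoiled dimer and a nicked monomer can run a couple of kb above that. Both give 4.2 kb when cut, because a dimer carries the site twice.

If there's essentially nothing at the parent's supercoiled position, I'd bet on a dimer. These arise during ligation or by recombination, especially in a recA-positive host. If some normal supercoiled band remains, nicking is more likely. Rough lysis can contribute, but vortexing mainly shears chromosomal DNA and seldom nicks a whole prep of such a small plasmid.

The easiest test is to reprep that clone and two or three other colonies, mixing by inversion and keeping lysis under five minutes. Run about 200 ng of each uncut beside the parent on a 0.8% gel. If your clone now matches the parent, the first prep was damaged. If it stays high, it's a dimer. For an answer today, treat both plasmids with a nicking enzyme that has a site in the backbone, if you have one. An already nicked monomer stays put and matches the nicked parent, while a dimer shifts higher still.

Nicked DNA is fine for transformation and most cloning, though I'd use a fresh prep for transfection. For a dimer, switch to a monomeric sibling, since retransforming usually just propagates it. If it's your only clone, linearise it, religate dilute at about 1 to 2 ng per microlitre, and transform a recA strain such as DH5 alpha.

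Neither gel shows whether the 12 bp linker went in, so sequence across it in the clone you keep, checking orientation and copy number. Whole-plasmid nanopore sequencing can answer both questions at once, but look for an 8.4 kb peak in the read-length histogram, because the consensus may collapse a dimer to 4.2 kb.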